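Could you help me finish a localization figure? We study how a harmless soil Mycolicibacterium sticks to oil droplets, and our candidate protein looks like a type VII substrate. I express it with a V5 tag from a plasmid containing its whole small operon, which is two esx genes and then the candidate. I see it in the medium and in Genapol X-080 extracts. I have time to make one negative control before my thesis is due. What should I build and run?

Build the same plasmid without the two esx genes. Take care to preserve the promoter and your candidate's ribosome-binding site, reading frame, secretion motif and V5 tag.

Most people would change the motif tyrosine to alanine. That can empty the medium while leaving as much extractable protein as before, so you could spend your only construct on a strain that is not negative. Losing the pair can remove both signals, for reasons that remain unclear.

Grow the original and new strains together and collect whole cells, medium, extract and extracted pellet. Probe for V5, a cytoplasmic protein that reveals lysis, and an endogenous surface protein that should extract normally. Your control passes if V5 is missing from medium and extract while the cellular band is strong enough to make those blanks meaningful. It need not be stronger than the original.

This advice has narrow support and may not transfer to your isolate. If extractable V5 remains, you will need a mutant of the responsible secretion system. Back up the figure by immunostaining intact cells.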